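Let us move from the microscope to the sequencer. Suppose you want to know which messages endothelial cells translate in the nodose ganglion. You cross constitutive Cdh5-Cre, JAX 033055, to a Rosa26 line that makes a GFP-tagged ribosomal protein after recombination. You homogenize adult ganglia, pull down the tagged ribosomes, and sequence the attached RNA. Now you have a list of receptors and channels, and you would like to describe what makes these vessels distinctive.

Stain intact ganglia for GFP, NeuN and CD31, and count the tagged neurons before calling any transcript endothelial. This driver spares sympathetic stellate neurons, but recombines nearly every nodose and dorsal root ganglion neuron. Its promoter probably fires briefly in the embryo, and excision is irreversible, so expect your pull-down to contain neuronal ribosomes. The evidence comes from one allele, which is why you check yours.

Then repeat with Tie2-Cre, which spares dorsal root ganglion neurons, confirming that it spares nodose neurons too. Transcripts that disappear while endothelial markers remain are probably neuronal.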